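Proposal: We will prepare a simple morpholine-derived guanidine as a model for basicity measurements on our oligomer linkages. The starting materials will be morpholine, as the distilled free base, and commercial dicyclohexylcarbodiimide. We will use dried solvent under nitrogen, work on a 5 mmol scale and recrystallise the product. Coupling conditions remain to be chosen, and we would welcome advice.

Review: Hydrolysis to the urea is the obvious concern, but your dry conditions take care of it.

A secondary amine must here capture a limited amount of electrophile, and such reactions lose yield whenever a second nucleophile takes a share. This happens when Fmoc-thioureas are coupled to morpholinos with iodine. The base used to generate the carbodiimide, 2,2,6,6-tetramethylpiperidine, attacks it despite being hindered, which is why excess N-ethylmorpholine is used instead.

That loss requires a second amine in the flask, and you have no reason to add one. Your carbodiimide comes ready-made, and your morpholine is not a salt, so there is no acid to neutralise. Use the ordinary direct addition. Heat the carbodiimide with excess morpholine in the dry solvent until it is consumed, then concentrate and recrystallise as proposed.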